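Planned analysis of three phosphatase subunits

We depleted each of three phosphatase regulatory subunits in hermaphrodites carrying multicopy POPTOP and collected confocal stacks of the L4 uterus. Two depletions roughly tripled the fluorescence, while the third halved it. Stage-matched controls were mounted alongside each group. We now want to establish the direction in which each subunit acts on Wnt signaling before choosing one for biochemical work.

Each subunit's assignment will rest on uterine GFP::POP-1 localization and seam cell number in offspring of treated mothers. Intensity cannot decide it, because uterine POPTOP may increase as POP-1 accumulates in nuclei. Removing LIT-1, a positive regulator, itself gives two- to threefold brightening. That response is not consistent across labs, so we will test it with a late-shifted lit-1 mutant. If a brightening depletion raises nuclear POP-1 and lowers seam counts below 16 per side, the subunit probably restrains POP-1 and may support signaling. Any subunit lacking corroboration will receive no assignment.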